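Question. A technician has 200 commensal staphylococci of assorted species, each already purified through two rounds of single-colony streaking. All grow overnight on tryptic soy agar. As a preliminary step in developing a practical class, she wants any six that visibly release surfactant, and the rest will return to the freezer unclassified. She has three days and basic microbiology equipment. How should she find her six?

Model answer. Mixed cultures might ordinarily confuse such a screen, but these have already been purified.

The quickest method, oil misting, gives a signal that grows with a molecule's mobility as well as its activity. Across species, this can distort a ranking, probably because poorly soluble surfactant peptides hug the colony and give small halos. The harm arises when someone treats the widest halo as the most active colony, or a missing halo as proof of inactivity.

She will do neither. Any six producers will serve, and overlooking others costs her nothing, so halos are sufficient. She should spot 5 µL of each culture on 1.5% tryptic soy agar, incubate for 18–24 hours at 37°C, mist with mineral oil and photograph at once. She can then take six isolates with clear halos.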